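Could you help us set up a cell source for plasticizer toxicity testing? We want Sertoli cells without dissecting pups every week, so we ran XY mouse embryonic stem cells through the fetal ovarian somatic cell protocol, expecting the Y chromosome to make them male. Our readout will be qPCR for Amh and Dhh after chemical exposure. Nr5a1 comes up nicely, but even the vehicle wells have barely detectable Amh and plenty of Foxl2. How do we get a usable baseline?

That protocol favors ovarian fate even in XY cells, so you need to inhibit WNT. Leave the early steps alone, and on day 4 add 20 μM IWR1 alongside 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably with 10% KnockOut Serum Replacement. Use the full dose, since the customary 2 μM is unproven here. Although BMP promotes ovarian development in embryos, functional Sertoli-like cells form with it present. Around day 8, confirm higher Amh and lower Foxl2 than in wells without IWR1. Toxicity testing is a new use, so check responses against primary Sertoli cells.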